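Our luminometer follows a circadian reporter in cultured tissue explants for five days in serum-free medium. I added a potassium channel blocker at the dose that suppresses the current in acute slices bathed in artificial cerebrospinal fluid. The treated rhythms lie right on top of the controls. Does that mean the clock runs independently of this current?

Overlapping traces arise when a current is dispensable, but also when the drug has stopped blocking it. Culture medium can weaken a blocker within minutes, serum or no serum, so test yours. Collect medium containing a range of doses after 15 minutes of warming and after five days with explants. Apply it to voltage-clamped cells expressing the channel, and compare with saline using percentage block, 100 × (1 − current with drug / drug-free current). If block has faded, repeat at a dose that lasts, with off-target controls. Your null remains inconclusive until strong block is confirmed.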